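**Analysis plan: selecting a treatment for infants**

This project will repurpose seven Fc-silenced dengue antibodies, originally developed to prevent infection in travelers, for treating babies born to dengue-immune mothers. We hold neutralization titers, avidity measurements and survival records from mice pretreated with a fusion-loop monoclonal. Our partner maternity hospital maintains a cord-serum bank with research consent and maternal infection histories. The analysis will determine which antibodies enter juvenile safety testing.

Selection will rest on protection against human cord serum. Treatment appears to depend partly on outcompeting the enhancing antibodies, so a monoclonal or mouse serum could reject a candidate that works against maternal antibodies. All seven candidates will therefore be retested.

1. We will select cord sera from at least two mothers with a single past infection by a serotype other than the challenge serotype. Sera will remain unpooled.
2. Each serum will be titrated on FcγRIIA-bearing K562 cells to locate its peak enhancing dilution.
3. Virus will be incubated with serum at that dilution for 30–45 minutes, and then for a similar period with candidate in twofold dilutions from 2,000 ng/mL. Cells will be added, and infection will be read by flow cytometry at 48 hours.
4. Relative infection will equal the percentage infected with serum plus candidate divided by the percentage infected with serum alone. Values below about 0.5 at 1,000 ng/mL will provisionally predict protection. Neutralization and avidity will be compared only within epitope classes, because they are poor guides between classes.
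5. Each serum's dose will be piloted separately in mice.
6. Animals will receive serum one day before sublethal challenge and treatment one day after. Every serum will be tested with all candidates, a nonbinding Fc-silenced antibody and a known protective antibody. Another group will receive nonimmune human serum.
7. A run will count only if the nonimmune and protective controls survive and enhanced animals given the nonbinding antibody reach humane endpoints.
8. Elimination will require failure in mice with at least two donors' sera. Mouse serum, if used, will inform ranking only.
9. We will compare relative infection with survival for each serum and recalibrate the cutoff where they disagree.

The cutoff has little supporting evidence and will exclude nothing by itself. The report will acknowledge that human serum may simply be easier to overcome, and that this model, although it resembles infant disease, is unvalidated against clinical outcomes.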